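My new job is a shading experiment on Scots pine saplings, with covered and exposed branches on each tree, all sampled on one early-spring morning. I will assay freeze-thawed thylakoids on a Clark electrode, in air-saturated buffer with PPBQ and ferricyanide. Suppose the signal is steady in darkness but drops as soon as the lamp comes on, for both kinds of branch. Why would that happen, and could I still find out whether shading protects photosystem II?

A drop would mean that consumption exceeds production. Thawed pine thylakoids can take up oxygen in the light despite the acceptors, especially in early spring, so I could not conclude that PSII was dead. My steady dark signal would be no reassurance, as the uptake needs light.

I know that it persists when water oxidation is blocked, but I don't know what carries it out. Flavodiiron proteins at photosystem I are one candidate and Mehler chemistry is another, and my traces wouldn't distinguish them.

The remedy is firmer than the explanation, since removing oxygen restores slow net evolution in early-spring Scots pine. I would bubble nitrogen through the buffer and acceptors until the signal read zero, add the thylakoids, and bubble for roughly 8–10 seconds more to regain zero. With the gas off and the chamber sealed, I would illuminate for a minute.

Evolved oxygen could restart the uptake, so the yields would still be net. I will purge covered and exposed samples alike and compare net yields within each tree.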